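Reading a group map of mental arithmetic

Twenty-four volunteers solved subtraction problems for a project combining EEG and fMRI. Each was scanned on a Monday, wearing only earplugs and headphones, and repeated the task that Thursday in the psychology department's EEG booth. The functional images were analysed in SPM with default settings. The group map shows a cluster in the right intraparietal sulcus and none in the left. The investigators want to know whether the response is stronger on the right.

When EEG is recorded inside the scanner, the equipment can darken nearby cortex enough for SPM to mask it out, leaving it untested. These volunteers wore the cap on another day, so it cannot have affected their images, and no correction for it is needed.

Proceed with the usual test of lateralisation. Define matching left and right intraparietal regions independently of the map, extract each volunteer's mean contrast estimate from both, and run a paired t-test. Report the difference with its confidence interval, since significance on one side alone does not establish asymmetry.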